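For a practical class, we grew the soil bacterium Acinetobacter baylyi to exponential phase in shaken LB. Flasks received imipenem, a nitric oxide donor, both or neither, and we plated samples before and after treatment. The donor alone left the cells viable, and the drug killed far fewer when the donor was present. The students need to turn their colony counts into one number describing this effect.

A. baylyi is a strict aerobe. Rich broth can hide nitric oxide protection in enteric bacteria, which apparently retain the proton motive force needed for killing by fermenting or switching electron acceptors. This organism depends on oxygen respiration, so use the LB counts directly.

Each final count equals the starting count times survival, giving S = final CFU / initial CFU. The donor multiplies survival by S(both) / S(drug alone). Taking logarithms gives protection = log10[S(both) / S(drug alone)], where 1 means tenfold better survival. Report that value for LB.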